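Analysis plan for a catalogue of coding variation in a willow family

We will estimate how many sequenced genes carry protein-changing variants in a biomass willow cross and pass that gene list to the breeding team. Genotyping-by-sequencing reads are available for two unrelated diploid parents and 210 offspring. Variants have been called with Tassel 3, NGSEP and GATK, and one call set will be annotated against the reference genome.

Because every spurious SNP could add a gene to the list, we will audit each complete call set before annotation. Agreement at shared, segregating markers would miss heterozygotes invented at monomorphic sites. Strict genotype quality (GQ) filtering is also insufficient, since Tassel 3 at GQ ≥99 can exceed GATK at GQ ≥20 roughly thirtyfold in spurious sites. That magnitude may not generalize, so we will measure it here.

After excluding repeats, fixed alternative sites and unrelated or poorly sequenced plants, we will require 80% call rates. Observed heterozygosity (Ho) and minor allele frequency (MAF) will define four classes.

| Class | Rule | Errors counted |
|---|---|---|
| AA×AA | Ho <0.2 | All minor-allele calls |
| AA×Aa | Ho 0.2–0.8, MAF ≤0.37 | Minor-allele homozygotes, inconsistent parents |
| Aa×Aa | Ho 0.2–0.8, MAF >0.37 | Homozygous parents |
| AA×aa | Ho >0.8 | Homozygous offspring, heterozygous parents |

We will vary GQ and select the caller and cutoff by comparing errors class by class, matching the number of calls in the middle two classes. AA×AA sites will not be annotated. False heterozygotes among offspring at segregating sites will remain unmeasured.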